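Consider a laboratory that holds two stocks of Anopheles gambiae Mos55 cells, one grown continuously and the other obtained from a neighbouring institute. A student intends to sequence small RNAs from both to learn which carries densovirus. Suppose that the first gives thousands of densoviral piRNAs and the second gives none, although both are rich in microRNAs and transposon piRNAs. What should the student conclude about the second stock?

Its infection status is undetermined. The first stock looks like a perfect positive control, but Mos55 stocks that are positive for densovirus by RT-PCR can yield either abundant viral piRNAs or no detectable viral small RNAs at all. Sharing a name does not give two stocks the same culture history or resident viruses, and the host small RNAs establish only that library preparation succeeded.

The second stock needs its own RT-PCR. Because viral DNA can accompany extracted RNA, the student should prepare untreated, DNase I-treated and RNase A-treated aliquots. Each is reverse transcribed with random primers and tested for two viral regions and a host gene. The run includes a known positive and controls lacking template or reverse transcriptase. A DNase-resistant signal that depends on reverse transcription indicates transcripts, whereas an RNase-resistant signal indicates DNA.

In the meantime, the record should read "undetermined; no viral small RNAs detected." If both viral regions amplify and the controls behave, the student should class the second stock as infected despite its empty profile.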